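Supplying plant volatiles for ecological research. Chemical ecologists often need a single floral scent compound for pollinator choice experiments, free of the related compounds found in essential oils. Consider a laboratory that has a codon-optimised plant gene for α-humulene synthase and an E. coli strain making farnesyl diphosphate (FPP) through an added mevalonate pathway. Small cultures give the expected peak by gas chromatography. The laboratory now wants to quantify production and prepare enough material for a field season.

The first design decision is how strongly to express the synthase. A high-copy trc plasmid looks ample, particularly with a good ribosome-binding site, yet it can provide less enzyme than the precursor supply warrants. FPP then accumulates and inhibits mevalonate kinase. Additional synthase probably both accelerates cyclisation and eases this feedback.

The preferred starting arrangement therefore has the synthase by itself under T7 on a higher-copy ColE1-type plasmid. The route to FPP occupies a medium-copy p15A plasmid under a moderate promoter such as lacUV5. The host follows from the promoter: a DE3 lysogen is used to furnish T7 RNA polymerase.

The benefit varies. Titre may roughly triple with a bacterial synthase, whereas a plant enzyme may improve by only about a fifth. These expectations rest on sparse batch-culture evidence and should not be extended to cells relying solely on the native MEP pathway. For humulene, build a trc counterpart with the same host and upstream plasmid, and compare the pair before developing the medium. Include a range of IPTG concentrations, bearing in mind that one inducer cannot set two modules independently.

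A serviceable, though unoptimised, culture uses 500 mL of Terrific Broth with 4% glycerol in a 2 L flask, covered with 100 mL of nonane. Grow it at 30°C, sampling 24, 48 and 72 hours after induction. Titre equals C × Vo ÷ Va, where C is the concentration in the overlay, Vo is its volume after evaporative loss and Va is the aqueous volume.

Assays of soluble synthase and intracellular FPP help explain the outcome. A rise in enzyme and product accompanied by a fall in FPP indicates that synthase had been limiting. FPP that remains abundant points towards misfolding or sluggish catalysis. Scarce FPP with unchanged titre points towards inadequate precursor supply or expression burden.

To recover the product, dry the organic layer, remove the nonane under reduced pressure and chromatograph the residue on silica with hexanes.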